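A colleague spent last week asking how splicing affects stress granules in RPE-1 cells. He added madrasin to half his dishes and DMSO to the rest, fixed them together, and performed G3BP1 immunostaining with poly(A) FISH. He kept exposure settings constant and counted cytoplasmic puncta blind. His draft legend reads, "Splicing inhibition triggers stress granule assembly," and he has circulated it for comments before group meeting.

Images like these arise whenever G3BP1 and polyadenylated RNA cluster, whether or not stalled translation initiation complexes are present. Blank controls arise because unstressed cells seldom form granules. Careful counting can thus register an unrelated assembly while missing a loss of the real one.

The legend probably has the direction backwards. The most valuable addition is a challenge: pretreat with vehicle, isoginkgetin (100 μM, 4 h) or pladienolide B (0.5 μM, 24 h), with or without 0.25 mM arsenite over the last half hour. He should expect either inhibitor to leave few cells able to respond, though RPE-1 doses need titrating because support comes largely from one cancer line. Preserved eIF2α phosphorylation, reduced cytoplasmic FISH signal and recovery after washout would favor mRNA shortage as the explanation.

He should also compare his puncta against arsenite granules. Those caused by madrasin characteristically show no eIF3b, eIF4B or RPS6 enrichment, survive cycloheximide and still appear after ISRIB. Their link to splicing is unproven.

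For now, the legend should read, "Madrasin induces puncta containing G3BP1 and poly(A) RNA."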